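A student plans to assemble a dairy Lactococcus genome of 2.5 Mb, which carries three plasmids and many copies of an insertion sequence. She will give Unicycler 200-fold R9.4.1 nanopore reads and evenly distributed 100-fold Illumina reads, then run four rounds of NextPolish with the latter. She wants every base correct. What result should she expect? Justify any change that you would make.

Model answer: Two sources of information are available, but only the more precise one is used for the final corrections. Precision doesn't help where a source cannot tell which location it is describing. A less precise source that resolves the location can improve the outcome, even while doing widespread damage, so long as that damage is reversible.

Illumina reads from within the insertion sequences fit many locations, whereas nanopore reads extend into the unique flanks. She should therefore expect a very good assembly with some errors persisting, probably disproportionately in those elements. She might mistake them for real differences among copies.

The change to try is medaka before NextPolish. In Salmonella, this turns tens of errors into thousands, mainly homopolymer indels, but ends at about six, whereas NextPolish alone leaves several dozen. The explanation involving repeats is likely but unproven, and those numbers cannot be assumed for Lactococcus.

She should run one round of medaka with the appropriate basecaller model, then her four NextPolish rounds, and keep the original route as a control. With a HiFi reference, she can count substitutions and indels in each final assembly. Without one, she should examine their disagreements in both read sets, concentrating on insertion sequences and homopolymers, and keep the better supported version.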